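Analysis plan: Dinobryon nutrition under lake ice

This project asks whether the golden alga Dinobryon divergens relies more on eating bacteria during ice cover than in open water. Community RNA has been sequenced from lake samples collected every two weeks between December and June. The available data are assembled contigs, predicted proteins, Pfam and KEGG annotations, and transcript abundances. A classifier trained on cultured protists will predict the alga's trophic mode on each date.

All predictions will be made in duplicate, using species bins built separately from EukProt and PhyloDB. A single reference could produce a false winter transition, since genes it lacks would appear unexpressed, and resampling reads would preserve that error.

We will first inspect Dinobryon coverage and add freshwater transcriptomes where needed. Any source present in both databases will be recorded, because it makes agreement less informative. Search parameters, model features, zero filling and the training scaler will be identical between runs. Profiles failing the model's completeness requirement will be marked as insufficient.

Where the runs conflict, we will compare their contigs and detected features and list the period as unresolved. For every bin, including those with matching calls, we will sum transcripts per million for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. Winter catabolism could reflect the use of reserves, so it will count only as suggestive of feeding.

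A transition will be reported as predicted when both runs recover it and pathway expression is consistent. Database sensitivity is not established for this alga, and confirmation would require measuring bacterial uptake.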